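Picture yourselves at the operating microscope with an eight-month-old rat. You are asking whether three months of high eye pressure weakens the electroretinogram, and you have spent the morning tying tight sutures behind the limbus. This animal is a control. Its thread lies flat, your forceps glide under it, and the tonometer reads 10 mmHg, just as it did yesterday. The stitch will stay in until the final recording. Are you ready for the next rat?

You should redo this one first. Come back in three to five weeks and that pressure may have doubled, and it can stay there. The loop apparently tightens, even on a fully grown eye, and we don't know why. Your control would then have the very condition you are studying. Tie it so loosely that, with the knot finished, you can see gaps between nylon and conjunctiva. Then prove it worked by measuring the awake animal every week at the same hour. And choose your pass mark before you begin, say at least 80% of readings below 20 mmHg.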